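A hasty reader would take normal cardiac blood markers in a sick mouse to mean an undamaged heart. But after a single toxic dose, the markers can surge and settle before illness appears, probably because leakage subsides while clearance continues. In general, an abnormality can be erased during the wait to measure it.

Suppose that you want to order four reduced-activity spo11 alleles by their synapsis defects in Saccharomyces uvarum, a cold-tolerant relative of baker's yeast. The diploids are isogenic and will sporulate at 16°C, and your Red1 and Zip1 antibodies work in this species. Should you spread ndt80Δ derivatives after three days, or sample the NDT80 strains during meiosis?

The three-day option has the same long gap between trigger and reading, leaving room for the defect to fade. The cases share a pattern, though not a mechanism.

| Mouse | Yeast |
|---|---|
| Dose | Entry into meiosis |
| Raised markers | Deficient synapsis |
| Waiting for illness | Waiting in arrest |
| Markers return to normal | Synapsis may catch up |

In S. cerevisiae, long arrest takes some severe hypomorphs from rare partial synapsis to some complex in almost every nucleus, probably through extra breaks, but scarcely changes others. Suspect, then, that arrest in S. uvarum would understate some defects and misorder the alleles. Running arrested and unarrested cultures side by side would settle it.

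For the ranking, choose the NDT80 strains. Find each one's peak of Red1-positive nuclei and synapsis with a pilot at 16°C, and harvest then. Because cells progress unevenly, use Red1 to select prophase nuclei, score at least 100, and compare the proportions with two or more Zip1 lines.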